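After a week or two in the clearing solvent dibenzyl ether, a pigmented strip of the mouse inner ear begins to fluoresce in the far red. The mechanism is unknown, but the glow can outshine antibody staining. Controls lacking primary antibody, stored equally long, reveal it.

In the thick springs of jumping insects, the elastic protein resilin fluoresces blue, but so does neighbouring cuticle. Blue regions therefore tend to exaggerate its extent, and a stain read in another channel separates the two. In either specimen, brightness can persist where the target is absent.

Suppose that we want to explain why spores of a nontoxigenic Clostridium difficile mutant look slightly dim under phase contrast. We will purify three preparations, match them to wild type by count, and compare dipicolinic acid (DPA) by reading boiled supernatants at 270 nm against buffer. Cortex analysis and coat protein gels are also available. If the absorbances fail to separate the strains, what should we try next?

Moving on would assume that the signal belongs wholly to DPA. Yet other compounds in the extract share its wavelength, as cuticle shares resilin's colour. They could fill the gap left by missing DPA, sending us after cortex and coat with the real defect overlooked.

Indeed, mutant spores with negligible DPA can exceed wild-type A270 before boiling and change little afterward. Equal boiled readings leave the question open.

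The next experiment borrows a matched control from the ear and a separate readout from the insect. Split each preparation into aliquots of about 2 × 10^7 spores in 1 ml. Boil one for an hour, hold the other at 37°C, and compare supernatants. A high unboiled value with little increase suggests interference. Unlike an antibody-free control, however, this aliquot could contain leaked target, so confirm both supernatants by terbium fluorescence, checking that added DPA is recovered.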